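When should you distrust a negative? One antimicrobial screen uses bacteria whose fluorescence shifts when their membranes leak. Acidic, lactate-laden culture fluid can spoil that fluorescence, for reasons still unknown, so an active sample may look inactive despite a strong assay buffer.

Veterinary laboratories have their own version. DNA from a sheep's nose can inhibit PCR so badly, even after purification, that an infected animal tests clear until its extract is diluted. Either sample brings along the means of concealing its contents. Keep that in mind for your survey.

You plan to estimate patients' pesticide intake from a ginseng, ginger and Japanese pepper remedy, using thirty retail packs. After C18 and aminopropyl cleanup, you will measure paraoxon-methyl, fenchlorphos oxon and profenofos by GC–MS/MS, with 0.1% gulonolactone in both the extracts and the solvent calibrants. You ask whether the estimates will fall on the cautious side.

Your packs supply a background that your calibrants never encounter, and backgrounds can hide signal. Your cleanup may be as incomplete as the swab's, and your protectant no better a guarantee than that buffer. You would then understate intake and overlook faint positives.

You were taught that oxons read high, but expect these two at about half their true level. Gulonolactone improves profenofos, yet may be what suppresses them when matrix is present. Run triplicate post-cleanup spikes against your calibrants, with and without it. For whichever compounds fail, try a protectant-free injection or standard addition, and obtain 70–120% recovery of an independent spike before you calculate anyone's intake.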